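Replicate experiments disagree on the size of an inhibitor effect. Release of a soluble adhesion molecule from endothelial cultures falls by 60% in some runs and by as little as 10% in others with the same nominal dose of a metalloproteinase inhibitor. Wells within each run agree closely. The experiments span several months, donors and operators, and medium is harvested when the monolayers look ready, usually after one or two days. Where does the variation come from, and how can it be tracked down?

The likeliest source is the variable harvest. Over one to two days, the inhibitor can lose activity while protein released by other routes keeps accumulating, so later harvests can show less inhibition. Harvesting by appearance also ties collection time to growth rate and confluence.

Start by plotting inhibition in the existing runs against collection time, donor, passage, operator and stock age. Look at absolute concentrations too, since a changing control value can shift the percentage.

- If longer runs show weaker inhibition, shorten and fix the collection window.
- If the effect follows donor, passage or density, the cells probably differ in activation and in how much release depends on metalloproteinases. Standardize seeding, days after confluence and serum lot.
- If it follows date or operator, suspect stock deterioration or dilution technique, and switch to single-use aliquots.

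Then have one operator test two or three donors side by side with one fresh stock. Wash the confluent monolayers, add inhibitor or vehicle, and harvest separate wells at 6, 24 and 48 hours, including a set redosed at 24 hours. Rescue by redosing points to drug loss. If inhibition fades regardless, check LDH for cell injury and ultracentrifuge the medium to test for vesicles.

Donor differences that persist under fixed conditions are probably biological, so report them, with each donor compared against its own vehicle control.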